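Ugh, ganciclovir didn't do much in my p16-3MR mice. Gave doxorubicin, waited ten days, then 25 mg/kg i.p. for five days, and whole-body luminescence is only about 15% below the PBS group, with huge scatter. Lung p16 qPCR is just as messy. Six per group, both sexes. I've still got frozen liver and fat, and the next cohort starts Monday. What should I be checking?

I'd first check whether you had a measurable senescence signal to clear. With that scatter and six mixed-sex mice per group, a 15% difference can't distinguish failed killing from a poor readout.

Luminescence is my main suspect. The 3MR signal is weak, dark fur absorbs it, and coelenterazine glows through oxidation even without luciferase. Before Monday, image a few wild-type and 3MR mice together, including doxorubicin-treated ones if any remain. Shave them, use fresh substrate protected from light, and fix the interval between injection and imaging. If wild types are about as bright as treated 3MR mice, drop imaging as your main endpoint.

Next is weak or uneven induction, which would also explain the lung qPCR. Run p16, p21, mRFP and Il6 on your frozen fat and liver alongside age-matched untreated tissue, with two reference genes and no-RT controls. Start with fat, plot the sexes separately, and distrust Ct values in the mid-thirties. If the PBS group is no higher than untreated, check the doxorubicin stock and dose, usually 10 mg/kg i.p. once. If p16 rises but mRFP doesn't, recheck genotypes and suspect poor transgene expression. If both rise and then fall with ganciclovir, clearance worked.

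Only if both stay high would I blame the ganciclovir, since your regimen is standard. The free base dissolves poorly in neutral PBS and can precipitate in the cold, so prepare it fresh and confirm it is fully dissolved, or use the sodium salt.

For Monday, add a group without doxorubicin and use one sex or balance by sex, aiming for ten per group. Image at baseline, before ganciclovir and three to five days after the last dose, so each mouse is its own control. The ten-day wait gives you time to finish the qPCR. If induction is solid but clearance still fails, try navitoclax at 50 mg/kg by gavage daily for a week, watching for bleeding.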